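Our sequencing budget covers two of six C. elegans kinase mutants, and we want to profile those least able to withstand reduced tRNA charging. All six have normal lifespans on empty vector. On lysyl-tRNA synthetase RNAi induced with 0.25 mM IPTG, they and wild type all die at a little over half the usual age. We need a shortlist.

Lower the IPTG until this clone shortens wild-type life by only about 15–20%, trying 0.1 mM and below in cultures and plates.

To see why, write lifespan lost as damage minus protection. Mutants differ in protection, but protection probably approaches zero when an essential enzyme is severely depleted. Every strain then loses the same amount, and ranking them mostly ranks noise. A potent clone can do this even at 0.25 mM.

After recalibrating, rank by 1 − (mean RNAi lifespan / mean vector lifespan). The best dose is uncertain, so check the shortlist at a second one.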